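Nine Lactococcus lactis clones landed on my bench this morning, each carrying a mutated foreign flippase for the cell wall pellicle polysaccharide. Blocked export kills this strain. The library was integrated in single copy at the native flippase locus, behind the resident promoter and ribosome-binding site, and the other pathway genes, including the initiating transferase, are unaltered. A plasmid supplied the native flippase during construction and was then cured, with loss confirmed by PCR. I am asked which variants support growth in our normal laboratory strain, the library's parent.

The step that counts most is putting each allele back into a fresh parent, because any survivor could owe its growth to a mutation elsewhere. I'll screen the nine for pellicle beforehand and discard those that make none, since shutting down the pathway can also save a cell.

Do I need a separate background to test transfer? I would if the selection had driven the initiating transferase from an inducible promoter. Weak flippases can scrape through under those conditions and then fail at native expression, even when the selection strain's output with its own flippase looks normal. Here, though, the transferase was never touched, and each variant was a single copy under the usual expression signals. These cells have already faced the normal load with the helper plasmid gone. That concern doesn't apply, and routine confirmation will answer the question.

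I'll sequence the producers and rebuild each distinct allele at the same locus, keeping the helper plasmid in during construction so that I don't favor suppressors. The native flippase will be my positive control and the unmutated foreign gene my negative control. Then I'll cure the plasmid, verify its loss, and check growth in several independent transformants per allele. If only rare colonies appear, at about the frequency of the negative control, I won't count that as rescue.

For the alleles that hold up, I'll measure pellicle per cell mass against the parent, compare colony sizes, and look at cell shape under the microscope. Those measurements will tell me whether to describe each replacement as full or partial, since a living cell can still be short of polymer.

I can then report the confirmed alleles as supporting growth in our normal strain, with their yields listed alongside. There is no additional tester strain to build.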